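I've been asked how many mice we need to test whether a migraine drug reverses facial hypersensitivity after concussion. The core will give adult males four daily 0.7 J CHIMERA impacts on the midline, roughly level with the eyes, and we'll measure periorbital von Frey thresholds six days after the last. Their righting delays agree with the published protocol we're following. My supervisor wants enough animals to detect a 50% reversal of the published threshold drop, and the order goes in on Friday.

Before calculating a reversal, I need a deficit to reverse. Eye level is several millimeters ahead of bregma. With this schedule, bregma hits should lower thresholds clearly, while hits about 5 mm forward can leave them near sham. Both delay righting, so the core's logs can't reassure me. If I borrow a bregma effect size, I could end up treating mice that have no allodynia.

Friday's order will therefore cover a pilot. I'll position heads by external landmarks, ink the piston to verify contact, and run sham, bregma and the core's usual site, with both impact groups at 0.7 J. The evidence on placement is thin, so I'll estimate the difference between sites with a confidence interval. Grimace around day five and trigeminal Egr1 around day seven will help confirm the phenotype.

If bregma gives a drop D with standard deviation s, detecting half of it takes roughly n = 16s²/(D/2)² per arm, for 80% power at two-sided 0.05. I'll use a conservative D and keep that placement for the drug study.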